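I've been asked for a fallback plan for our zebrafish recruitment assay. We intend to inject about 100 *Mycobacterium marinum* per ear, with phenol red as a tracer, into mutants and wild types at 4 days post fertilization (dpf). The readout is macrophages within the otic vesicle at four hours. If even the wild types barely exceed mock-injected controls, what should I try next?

A weak positive control invites a stronger stimulus, but this readout also demands that cells cross a tissue boundary. When crossing is the difficult part, a healthy response accumulates where nobody is counting.

Our larvae are old enough for that to matter. Qualitative imaging shows macrophages entering the vesicle less readily at 4 dpf and massing around it. I could waste weeks adjusting an inoculum that was already working.

My first move will be to film a few wild types from one to five hours after injection, with the ear's surroundings in view. I expect cells to gather there. I'll then count the vesicle plus a margin extending to where infected and mock densities match, fixing that width before scoring mutants and subtracting each genotype's mock mean. If we want to retain the interior-only readout, I'll inject at 3 dpf.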